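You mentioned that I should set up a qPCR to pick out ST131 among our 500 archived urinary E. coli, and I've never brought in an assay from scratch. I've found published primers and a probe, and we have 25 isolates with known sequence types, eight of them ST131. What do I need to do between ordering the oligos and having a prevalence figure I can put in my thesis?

Validate on your known isolates, then screen and confirm a subset.

1. Check in silico that the oligos cover ST131 clades A, B and C.
2. Prepare boiled lysates from pure cultures, diluted 1:10.
3. Use the published conditions, or try 400 nM primers, 200 nM probe and 60°C annealing. Aim for 90 to 110% efficiency on a dilution series.
4. Test all 25 blind, resolve disagreements and fix your cutoff. Eight positives give only a rough sensitivity estimate, so borrow more if possible.
5. Screen one isolate per patient, with positive, non-ST131 and water controls on each plate, plus an E. coli target such as uidA to catch failed lysates.
6. Confirm about 20 positives, 20 negatives and anything ambiguous by MLST or genome sequencing.
7. Report positives over isolates with valid results, with a Wilson 95% confidence interval.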